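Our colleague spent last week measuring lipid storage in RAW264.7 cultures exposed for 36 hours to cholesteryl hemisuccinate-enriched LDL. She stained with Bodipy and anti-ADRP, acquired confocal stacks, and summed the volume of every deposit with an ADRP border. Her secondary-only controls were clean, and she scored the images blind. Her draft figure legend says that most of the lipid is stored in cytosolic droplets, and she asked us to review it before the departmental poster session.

The imaging is careful, but the legend claims more than the stains can show. After this loading, convincing ADRP borders can appear around lipid that is probably endolysosomal. Clean antibody controls and blinding do not address that, and most of her volume could be in the wrong category.

For the poster, she should write "ADRP-decorated neutral lipid structures" and leave the compartment unassigned, noting that endolysosomes are likely.

To assign it, she needs LAMP-2 imaged on the same deposits. The repeat should include serum, viability monitoring, a native LDL baseline and an acetylated LDL control whose droplets stay negative at her chosen ring threshold. Any Bodipy core flanked by LAMP-2 peaks in a single-slice profile is endolysosomal. Only ADRP-positive deposits without that ring are droplets. She should express each class as a fraction of Bodipy volume per cell, keeping double-positive and unresolved deposits separate.

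Because laboratories disagree about this effect, she should also check it with a 96-hour particle-free chase, which substantially depletes droplets but leaves trapped lipid.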